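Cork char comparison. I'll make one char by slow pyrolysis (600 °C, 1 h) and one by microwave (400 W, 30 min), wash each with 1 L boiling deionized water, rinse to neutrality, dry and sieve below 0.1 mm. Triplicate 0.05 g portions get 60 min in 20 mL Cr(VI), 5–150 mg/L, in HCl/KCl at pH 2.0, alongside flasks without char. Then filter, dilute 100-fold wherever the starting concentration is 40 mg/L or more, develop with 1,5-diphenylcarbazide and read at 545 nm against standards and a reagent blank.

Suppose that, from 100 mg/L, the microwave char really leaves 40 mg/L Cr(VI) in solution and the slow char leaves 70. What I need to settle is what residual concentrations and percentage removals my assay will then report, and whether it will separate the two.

The obvious reading is that the assay returns 40 and 70 mg/L, giving 60% and 30% removal. Both samples started at 100 mg/L, so both are diluted 100-fold, to 0.40 and 0.70 mg/L, while the char-free control becomes 1.00 mg/L.

Could that dilution leave too little colour to tell them apart? The diphenylcarbazide product has a molar absorptivity of roughly 40,000 L/(mol·cm). In a 1 cm cell, ignoring the small reagent volume, I'd expect absorbances of about 0.31, 0.54 and 0.77. All are well above the blank and within the usual linear range. A combined pipetting and reading error of a few percent amounts to roughly 1–3 mg/L after multiplying back, against a gap of 30 mg/L.

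Could the chars distort the reading chemically? At pH 2 they can reduce some Cr(VI) to Cr(III), which the reagent doesn't detect. That would matter if I claimed that all the missing chromium was adsorbed, but my quantity is Cr(VI) remaining, and the assay measures that whichever way the rest disappeared. Material leached from the chars would have to add or suppress a substantial share of the colour to close a gap of 0.23 absorbance units. After a boiling wash, rinsing, filtration and 100-fold dilution, that is implausible. The HCl/KCl is diluted just as far, and the char-free flasks account for any loss to vessels or filters.

The straightforward reading holds. The assay will report about 40 mg/L and 60% Cr(VI) removal for the microwave char, and about 70 mg/L and 30% for the slow char. With 20 mL and 0.05 g, these correspond to 24 and 12 mg of Cr(VI) removed per gram, and triplicates with ordinary scatter will separate the two clearly.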